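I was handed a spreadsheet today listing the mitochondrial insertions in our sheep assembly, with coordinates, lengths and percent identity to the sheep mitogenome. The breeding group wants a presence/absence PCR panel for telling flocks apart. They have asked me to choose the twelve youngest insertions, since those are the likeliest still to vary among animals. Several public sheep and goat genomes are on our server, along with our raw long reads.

Sorting by identity and taking the top twelve could put ancient insertions, carried by every sheep, on the panel. An old copy at 90% can emerge from assembly at 98%, looking about a fifth of its age, apparently because mitochondrial reads supplied the consensus. That mechanism is inferred, and I expect most rows to be sound. Still, picking the highest values would select for any damaged ones.

Do unique flanks protect me? They only establish the address. Finding the insert in a second sheep won't validate its bases either. I need its identity in that sheep.

So I'll pull each candidate from the independent assemblies by its flanks, align all copies to one mitogenome, doubled to cover the circular junction, and add an identity column per assembly. Wherever ours is several points high, or has no counterpart, I'll rebuild it from raw long reads anchored in nuclear sequence.

I'll also record empty sites, counting only cleanly joined flanks. Anything shared with goats probably predates that split. Only corroborated sequences get ranked, and those both present and absent among sheep go first.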